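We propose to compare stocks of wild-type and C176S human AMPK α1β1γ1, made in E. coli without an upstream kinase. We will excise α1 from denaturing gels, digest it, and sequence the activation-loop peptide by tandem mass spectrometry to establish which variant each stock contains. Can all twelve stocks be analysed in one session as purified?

A single substitution distinguishes these samples, and such changes often disable more than intended. ATG2A mutants designed to stop lipid transfer between membranes can also hold those membranes together poorly, exaggerating the need for transfer. That misleads only when the extra defect can reach the readout.

Here an extra defect is expected. C176S remains activatable but lacks the roughly 60% β1-Ser108 autophosphorylation of bacterial wild-type, so it should respond less to A-769662 alone. However, a phosphate on β1 cannot change the sequence of an α1 peptide. I support one session with the stocks as purified. Reduce, alkylate and digest as usual, and assign each stock by its residue at position 176.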